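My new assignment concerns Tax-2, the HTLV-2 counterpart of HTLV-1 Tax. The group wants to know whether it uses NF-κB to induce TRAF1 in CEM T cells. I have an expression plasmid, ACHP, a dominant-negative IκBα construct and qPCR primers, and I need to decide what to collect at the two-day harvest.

Ordinarily I would collect RNA and trust two blockers that agree, but that assumes neither removes the inducer. For HTLV-1 Tax in transfected Jurkat cells, both do. NF-κB stabilizes that protein, and its level falls under blockade even with nearly normal mRNA. NF-κB-defective mutants run low as well. Outcomes differ from lab to lab, and I don't know whether Tax-2 in CEM behaves this way, so I must look.

I'll save lysate from every RNA harvest over three independent runs, confirming inhibition and viability. Then I'll blot Tax-2 against vehicle and vector controls, staying in the linear range and correcting for loading. If the band is clear and holds steady, my usual reading applies.

If it keeps dropping, my best idea, untried here, is to step down the plasmid in unblocked cells at constant total DNA. I'll check for similar fractions of expressing cells and plot TRAF1 induction against Tax-2 protein. Blocked samples far beneath that curve would favor a further role for NF-κB. Otherwise, I'll report that losing Tax-2 remains a possible explanation.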